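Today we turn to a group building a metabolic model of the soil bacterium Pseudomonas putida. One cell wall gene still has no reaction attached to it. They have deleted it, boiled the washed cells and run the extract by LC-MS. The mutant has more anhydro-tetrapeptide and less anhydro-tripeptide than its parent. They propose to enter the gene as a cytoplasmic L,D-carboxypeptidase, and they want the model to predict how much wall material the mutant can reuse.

These fragments arise when the cell dismantles its wall, so they carry whatever stems the wall held. Losing a periplasmic L,D-transpeptidase, which generates wall tripeptides, can therefore give the same result with recycling intact. Before modeling anything, measure UDP-MurNAc-tetrapeptide, which should accumulate if cytoplasmic trimming has failed. Then digest the sacculi, where missing 3-3 cross-links and tripeptides indicate a transpeptidase. Finally, delete the importer gene ampG in both strains. A cytoplasmic enzyme's effect on anhydro-tetrapeptide should vanish. These expectations rest on one species, so look for agreement before entering the reaction.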